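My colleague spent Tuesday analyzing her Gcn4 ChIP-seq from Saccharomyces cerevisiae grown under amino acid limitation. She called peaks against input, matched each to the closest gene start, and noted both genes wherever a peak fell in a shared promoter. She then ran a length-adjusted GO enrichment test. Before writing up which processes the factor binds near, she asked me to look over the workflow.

Matching by distance falls short when many peaks occupy distant enhancers that bypass neighboring genes, as often happens in human cells. There I would recommend enhancer-gene links, with unextended enhancers and the nearest gene for every unlinked peak. Her organism, however, is budding yeast. Its activating sequences generally work within several hundred bases upstream of their targets, so there is essentially no long-range wiring for a link map to recover. She has already allowed for shared promoters. Her assignments are appropriate, and she should write up the enrichment as it stands.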